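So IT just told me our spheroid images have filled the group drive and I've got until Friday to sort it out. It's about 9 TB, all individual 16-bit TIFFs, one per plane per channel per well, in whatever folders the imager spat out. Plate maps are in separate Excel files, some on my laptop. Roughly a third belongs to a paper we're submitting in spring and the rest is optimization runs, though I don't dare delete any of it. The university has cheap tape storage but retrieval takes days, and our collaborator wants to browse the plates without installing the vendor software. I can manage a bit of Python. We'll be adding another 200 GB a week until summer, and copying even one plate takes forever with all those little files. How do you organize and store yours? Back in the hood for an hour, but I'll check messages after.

I'd put all the raw data on tape and keep only the paper's plates and current experiments on the drive. That frees about 6 TB without losing anything. Ask IT today to start the transfer on their side, since 6 TB takes about 17 hours even at 100 MB/s, and small files are much slower. If Friday looks tight, ask for temporary space.

First, get the plate maps off your laptop. Give each plate a unique ID, save its map as a CSV beside the images, and keep one backed-up index listing ID, date, experiment and archive location.

Then, starting with the optimization runs, make one tar archive per plate, preserving the original filenames and vendor metadata. Single large files copy much faster and suit tape. Build them on scratch space, since your drive is full, and record a SHA-256 checksum for each. Remove the originals only once file counts and archived checksums match and a test plate restores and opens. Request that restore immediately because retrieval takes days, and ask whether IT keeps two tape copies.

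After Friday, archive the paper's originals too and convert the working copies to OME-Zarr, which preserves the plate layout. Your collaborator can browse it in napari with the napari-ome-zarr plugin, or in a browser with Vizarr if IT can host it. The bioformats2raw converter reads many imager formats and is easy to loop from Python. Use lossless compression and Zarr v3 sharding, or you'll have even more tiny files, and test one plate in your collaborator's viewer first. If your university already runs OMERO, use that instead, as it provides plate browsing with little setup. The simplest fallback is one compressed OME-TIFF per well, opened in Fiji.

New data will add nearly 1 TB a month, so script the same archiving routine to run weekly. Have it save a small JPEG montage of each plate beside the index, so you can find the right run without recalling tapes.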